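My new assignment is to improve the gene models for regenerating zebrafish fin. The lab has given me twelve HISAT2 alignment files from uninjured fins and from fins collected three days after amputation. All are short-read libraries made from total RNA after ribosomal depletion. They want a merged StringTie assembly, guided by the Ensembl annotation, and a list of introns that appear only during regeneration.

I need to decide which gaps are introns before StringTie builds on them. These libraries will contain plenty of intronic and transposon RNA, and HISAT2 can make a slightly mismatched read fit better by splitting it across two nearby repeats. That mistake can have a canonical motif, generous overhangs and support in every fish. If injury raises repeat transcription, it will even look specific to regeneration. Masking all repeats would cost me real junctions, so I'll use EASTR on each file.

First, I cut out 100 bases centered on each splice site and align the two windows with minimap2. The permissive settings are k-mer length 3, minimizer window 2, chaining score 25, match 3, mismatch penalty 4, gap opening 12/32 and extension 2/1. Junctions with no alignment stay.

Next comes copy number. I map three sequences end-to-end with Bowtie2 and count their genomic hits: the middle 30 bases of each aligned segment, and a hybrid joining the last 15 bases of one exon to the first 15 of the next.

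If the similarity reaches at least seven bases either side of both sites, and the starts differ by under 14 bases, it is two-anchored. I flag those cases when both segments map repeatedly or the hybrid maps unbroken. Of the others, I spare any with an offset of 43 or more and no hybrid hit, as likely duplicated exons. The remainder get flagged only when both segments have roughly ten or more hits.

Then I delete the alignments behind flagged junctions, screen the Ensembl introns as well and assemble.

My removals should be mostly unannotated and rated poorly by an independent splice predictor. Against an unfiltered assembly, I should lose novel introns but hardly any reference transcripts, and I'll examine tandem gene families by eye. I'll give the flagged fraction for both conditions and recount distinct introns before crediting regeneration. Support for this test comes mostly from agreement with annotation, so flags mean probable artifacts, and my favorite survivors still need bench confirmation.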